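A gene editor would assume that a repair template matching DNA kilobases from a cut yields hardly any edited cells. In the parasite Plasmodium knowlesi, long matching regions yield many. It lacks the usual end-joining repair, so cut cells probably either use the template or die.

An analyst would likewise expect heavy pesticide losses on removing sulfur with copper, because fine powder causes them. Coarse, acid-activated, rinsed granules preserve these pesticides well in solvent, probably owing to their smaller surface. Each forecast silently keeps a property of the original case.

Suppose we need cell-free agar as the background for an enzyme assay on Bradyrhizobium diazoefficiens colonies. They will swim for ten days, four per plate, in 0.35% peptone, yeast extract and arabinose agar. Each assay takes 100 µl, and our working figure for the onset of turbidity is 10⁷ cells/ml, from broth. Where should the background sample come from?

Choosing by appearance would again export a rule from the material that defined it. Broth stands where other organisms and copper powder stood, and it makes clear agar seem nearly empty. Haze and cells swimming ahead probably undermine that inference. Subtracting a populated background could then erase real activity. Unlike the pleasant surprises above, this error calls for extra work.

Clear agar here holds about 10⁷ CFU/ml at 4 mm beyond the edge, roughly 100 times a steep extrapolation, and about 10⁸ between colonies.

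1. Incubate an uninoculated plate from the same batch, and take the background from it.
2. To assess any clear region of a test plate, add 100 µl of its agar to 900 µl of sterile diluent.
3. Vortex for 30 seconds, shake for 10 minutes and vortex again.
4. Plate triplicate 20 µl drops at total dilutions of 10⁻² to 10⁻⁶, and count after about five days.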